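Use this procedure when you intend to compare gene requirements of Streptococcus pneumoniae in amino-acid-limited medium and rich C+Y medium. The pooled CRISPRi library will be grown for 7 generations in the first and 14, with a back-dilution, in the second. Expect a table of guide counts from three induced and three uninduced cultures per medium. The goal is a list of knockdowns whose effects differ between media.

Most people would first divide each log2 fold change by its generation number. In pooled pneumococcal CRISPRi, however, 7- and 14-generation conditions do not scale linearly, so the remainder can masquerade as medium-specific biology.

1. Match generations if you still can, because that removes the need for scaling.
2. Otherwise, plot long-screen against short-screen fold changes, labeling nearly empty guides. A straight slope near two permits division. If only labeled guides bend, treat them as bounds and divide the others.
3. For other shapes, harvest C+Y at both durations with similar handling, because duration has not been isolated as the cause. If the mismatch vanishes, suspect medium or handling and leave it in.
4. If it persists, rerun matched or try cyclic LOESS, which bends samples into agreement along smooth curves. It assumes that most guides act alike and can wipe out true global differences. Steps 5 to 8 are the version to try first, though its accuracy is unproven.
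5. Convert to counts per million to equalize depth. Set each guide's baseline, b, to its uninduced mean in that medium, discarding poorly covered guides.
6. Calculate each strain's doublings, n = m + log2((x + 0.5)/b), from induced abundance x and culture generations m.
7. Arrange these as matrix N, guides by all six induced samples. Align them with limma's normalizeBetweenArrays(N, method="cyclicloess") to get n*.
8. Compute induced counts as b × 2^(n* − m), restore each sample's original total, and round, since DESeq2 needs integers. Uninduced counts stay raw.
9. Replot and fit ~ condition * exposure in DESeq2. With slope near one, code exposure as induced/uninduced to avoid double correction. Otherwise, use centered, scaled generations of induction, counting uninduced as zero.
10. Test interactions at lfcThreshold=1 and alpha=0.05, recording the exposure coding because it sets the threshold's units.
11. List a correction-dependent hit only after individual mutants or a generation-matched screen reproduce it.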